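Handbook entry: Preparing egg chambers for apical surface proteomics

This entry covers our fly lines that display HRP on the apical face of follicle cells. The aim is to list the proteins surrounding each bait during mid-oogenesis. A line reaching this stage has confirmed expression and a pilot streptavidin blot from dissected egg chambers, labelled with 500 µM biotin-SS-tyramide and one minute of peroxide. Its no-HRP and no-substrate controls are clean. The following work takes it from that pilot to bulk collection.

Do not scale up the pilot recipe until imaging shows biotin at the bait. At 500 µM, the basement membrane can be much brighter than the apical surface, probably because radicals saturate local targets and diffuse to tyrosine-rich matrix.

1. Stain for bait and biotin together, image the full epithelial depth and measure the separation of their peaks. A gap of micrometres signals trouble. Keep an apical line in every test, since basal baits look correct regardless.
2. Label parallel samples with 500, 50, 40, 20 and 10 µM substrate. Give each a 30-minute incubation and one minute with 1 mM peroxide. This step matters most because it cuts radical production. Run the entire series, as a tenfold dilution may be too little and dissected chambers may need about 10–20 µM.
3. As an alternative, quench after 15 seconds. A shorter reaction also limits the radical supply.
4. Score each cell as R = (apical intensity − background) / (basement membrane intensity − background). Select for high R, overlapping peaks and reproducible signal, because accurate labelling must still be detectable.
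5. If basal signal needs explaining, treat labelled, fixed chambers with 0.05% collagenase for 30 minutes. Its disappearance identifies the matrix as the sink. Then increase laser power, because apical labelling may be faint.
6. Run a fresh series for every preparation and compartment, since the working dose shifts. Try around 40–80 µM for whole ovaries and 5 µM biotin-phenol for Golgi or secretory vesicle baits.
7. Image the chosen condition before collecting for proteomics. Negative controls cannot replace this check, because distant labelling depends on HRP and substrate too.

These doses rest on limited HRP imaging, without mass spectrometric confirmation of better specificity, so verify them for your line. If the bait looks dim, inspect the basement membrane before adding substrate or detergent.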